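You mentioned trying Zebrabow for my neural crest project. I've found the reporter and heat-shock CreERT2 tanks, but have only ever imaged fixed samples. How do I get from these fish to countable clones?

Cross the two lines and aim for sparse recombination. Start with a 30-minute shock at 37°C around 10 to 12 hours postfertilization, then compare 0.5, 2 and 5 µM 4-OHT for two hours in the dark. Keep untreated siblings to check leakiness. This driver labels all tissues, so identify crest derivatives by position, or use sox10:CreERT2 if available.

At two to three days, anesthetize in 0.016% tricaine and mount in 1% low-melt agarose in a glass-bottomed dish. Take sequential CFP, YFP and dTomato confocal stacks at 20x, with fixed, unsaturated settings. Practice mounting on spare embryos first.

Choose the dose giving a few well-separated groups, and count cells with matching color ratios as putative clones, ignoring default red. Crest cells scatter, so confirm some by reimaging the same fish.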